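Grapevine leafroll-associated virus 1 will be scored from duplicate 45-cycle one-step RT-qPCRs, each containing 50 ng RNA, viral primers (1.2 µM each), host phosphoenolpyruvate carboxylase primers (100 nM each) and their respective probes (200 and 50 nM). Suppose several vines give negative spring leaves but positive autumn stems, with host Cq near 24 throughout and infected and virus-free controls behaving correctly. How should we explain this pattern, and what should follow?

This virus lives in the phloem, and its concentration varies with tissue and season. Young spring leaves can grow ahead of its movement from the perennial wood, whereas autumn stems are rich in phloem and have had a season to accumulate it. A host Cq near 24 shows that both extracts contain amplifiable RNA, but says nothing about whether virus had reached the sampled tissue.

Could the host reaction be hiding a weak viral signal by using up shared reagents? It would have a head start, but its primers are limited to 100 nM, twelvefold below the viral primers. Even complete conversion into a short amplicon would consume only a few percent of a typical nucleotide supply, and its demand for polymerase falls as those primers run out. Competition might tip a sample already at the detection limit, but is unlikely to explain the pattern. New summer infections by mealybugs or scale insects are also possible, though less likely across several vines unless there is active local spread.

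The likeliest explanation is that these vines were already infected, with virus below detection in the spring leaves. Because tissue and season changed together, you can't separate their contributions. Treat the vines as infected, keep them out of propagation, and confirm with fresh bark scrapings from several mature canes before removal, especially if Cqs were late or duplicates disagreed. Use autumn or dormant canes for future screening, retest vines cleared only on spring leaves, and check neighbouring vines for virus and vectors.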